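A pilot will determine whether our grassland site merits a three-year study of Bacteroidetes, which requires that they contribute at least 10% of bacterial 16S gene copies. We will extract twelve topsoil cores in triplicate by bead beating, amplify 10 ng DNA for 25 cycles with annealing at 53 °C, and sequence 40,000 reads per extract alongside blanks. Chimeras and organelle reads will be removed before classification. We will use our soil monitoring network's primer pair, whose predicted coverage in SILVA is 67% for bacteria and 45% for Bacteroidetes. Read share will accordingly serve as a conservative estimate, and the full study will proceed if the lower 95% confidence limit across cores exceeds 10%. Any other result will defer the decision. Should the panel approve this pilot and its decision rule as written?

The rule can only approve or defer, so my main concern is whether it could approve a site that is really below 10%. Blanks and 10 ng of template make reagent contamination an unlikely cause. Chimeras and organelles are removed, and calculating the limit across cores avoids counting triplicates as independent. Variation in 16S copy number doesn't matter, because the criterion is itself in gene copies. Bead beating is a reasonable defense against favoring easily lysed cells.

That leaves the claim that read share is conservative. Coverage of 45% against 67% suggests that Bacteroidetes will be undercounted, but those percentages count database entries. In the tube, a primer meets only this soil's templates, in proportion to their abundance. SILVA's Bacteroidetes include many gut and marine lineages, whereas a grassland may be dominated by a few groups, such as Chitinophagaceae, that could match almost completely or hardly at all.

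Meanwhile, every other bacterium that fails to amplify drops out of the denominator. If, for illustration, the local Bacteroidetes all amplified while only 67% of total bacterial copies did, a true 8% would read as about 12%. Annealing at 53 °C may let some mismatched templates amplify, but that depends on mismatch position and need not favor either group. I can't infer that the share will be inflated, only that the direction of bias is unknown. Every core would share that bias, so a tight confidence interval offers no protection against wrongly committing three years.

I am confident that the panel should not approve the rule as written. I would keep the sampling design, drop the claim of conservatism, and require that a passing result be confirmed against the same threshold using 16S reads from PCR-free shotgun sequencing of the existing extracts, pooled within each core.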